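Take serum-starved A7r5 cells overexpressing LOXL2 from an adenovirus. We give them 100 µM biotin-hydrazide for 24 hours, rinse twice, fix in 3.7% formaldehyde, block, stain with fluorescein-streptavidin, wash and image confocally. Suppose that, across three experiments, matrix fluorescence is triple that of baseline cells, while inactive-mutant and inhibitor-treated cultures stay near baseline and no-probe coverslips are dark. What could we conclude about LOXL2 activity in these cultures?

LOXL2 converts lysine side chains in collagen and elastin into aldehydes, which the hydrazide tags where they lie. The dark no-probe coverslips tell us that the signal requires this tag. The inactive mutant shows that adenovirus and extra protein are insufficient, and the inhibitor independently ties the increase to catalysis.

We might wonder whether aldehydes from oxidised lipids contribute, especially as LOXL2 releases hydrogen peroxide. To explain a tripling, they would have to accumulate in quantity in the matrix and remain there with the probe attached. However, they arise mainly in cell membranes, our serum-starved cultures have little lipoprotein to oxidise, and small soluble adducts largely leave during rinsing. Any general oxidative background is also shared by the comparison cultures. The enzyme's direct products, meanwhile, are already part of the insoluble matrix that we image.

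We can conclude that the overexpressed LOXL2 is catalytically active and increases matrix oxidation in these cultures, giving about three times the baseline aldehyde signal over the 24-hour labelling period.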